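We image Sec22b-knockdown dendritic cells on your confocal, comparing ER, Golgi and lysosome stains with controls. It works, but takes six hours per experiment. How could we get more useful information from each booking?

I'd combine the stains on the same cells and automate acquisition, then spend the time saved on storage endosome markers and a functional readout. I'm assuming most of the six hours goes on finding fields and scanning separate samples.

1. Multiplex the markers. Try DAPI with calnexin, GM130 and LAMP1, using different host species and cross-adsorbed secondaries. Check bleed-through once with single stains.

2. Add a well stained for Sec22b, IRAP and syntaxin 6. Sec22b shRNA can deplete IRAP storage endosomes, which your panel misses, and IRAP loss itself speeds phagosome maturation and impairs cross-presentation. Take unsaturated stacks of at least ten planes and plot each marker against Sec22b per cell. Any loss could be off-target, so confirm it with shRNA-resistant rescue.

3. Use a glass-bottomed eight-well chamber or 96-well plate. Keeping all conditions together cuts sample changes and refocusing. Check the staining on a widefield microscope before your booking.

4. Save positions and run with autofocus, if available. Choose fields in DAPI to avoid bias, and keep settings identical between groups.

5. Scan only what you'll measure. Start with a 63x oil objective, a pinhole of 1 Airy unit, roughly 100 nm pixels, bidirectional scanning and no more than two averages. Steps of 0.5 µm are usually enough for organelle size and position. Reserve finer stacks for colocalisation.

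6. Add a phagosome time course. Pulse with 3 µm beads for 15 minutes, wash, and fix after 0, 30, 60 and 120 minutes. Marker recruitment around beads may reveal defects that resting organelles don't. Staining external beads before permeabilisation lets you exclude them, though it costs a channel.

7. Analyse offline. Use one CellProfiler or Fiji pipeline for Golgi fragmentation, lysosome number and position, and intensity around beads. About 30 to 50 cells per condition in each of three independent preps is more useful than hundreds from one.

If scanning is still the bottleneck, a spinning disc or high-content imager is better for large cell numbers. For average LAMP1 acquisition or antigen degradation, flow cytometry of isolated phagosomes is faster. ER contacts need electron microscopy or a proximity assay, since confocal can't resolve them.

At your next booking, time setup, searching and scanning separately, and tackle the longest first. Save the settings as a template so you only optimise once.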